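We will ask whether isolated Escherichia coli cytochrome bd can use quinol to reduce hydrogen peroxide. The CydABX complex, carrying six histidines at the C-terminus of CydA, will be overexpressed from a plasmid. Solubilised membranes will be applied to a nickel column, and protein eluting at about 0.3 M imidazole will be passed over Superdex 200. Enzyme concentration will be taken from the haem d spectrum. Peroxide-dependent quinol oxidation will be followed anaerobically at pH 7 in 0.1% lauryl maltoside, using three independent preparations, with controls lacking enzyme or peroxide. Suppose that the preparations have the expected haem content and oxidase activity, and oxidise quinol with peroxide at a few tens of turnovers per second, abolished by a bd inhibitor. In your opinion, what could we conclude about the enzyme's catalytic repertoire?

The histidine tag sits on CydA, the subunit that carries all three haems and the quinol-binding site, so it is natural to ask whether it alters the enzyme. To mislead here, it would have to create a peroxide-reducing activity that the native complex lacks. That is very unlikely. The expected haem content and oxidase activity indicate proper assembly, quinol access and electron transfer to haem d. A disruptive tag would more probably lower activity, and a small misfolded fraction would hardly give tens of turnovers per second that are abolished by a bd inhibitor.

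You could conclude that isolated cytochrome bd has quinol peroxidase activity in addition to its oxidase activity. The controls establish dependence on both enzyme and peroxide, inhibition ties the reaction to bd, and three preparations establish reproducibility. Report the turnover per haem d with the quinol and peroxide concentrations, at pH 7 in lauryl maltoside. How much this activity contributes to peroxide removal in living cells is a separate question.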